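Can adding a reagent change your signal without changing your target? Dynasore, a drug used to block uptake into cells, fluoresces in the same channel as green fluorescent protein. Its rapidly decaying light can be mistaken for the shortened glow that reports two proteins interacting.

In gels of silk and tissue matrix, rising fluorescence reports crosslinking. But adding peroxidase and peroxide also lowers the matrix's native fluorescence, possibly by oxidising it, so crosslinking can even read negative. Each treatment alters its own background.

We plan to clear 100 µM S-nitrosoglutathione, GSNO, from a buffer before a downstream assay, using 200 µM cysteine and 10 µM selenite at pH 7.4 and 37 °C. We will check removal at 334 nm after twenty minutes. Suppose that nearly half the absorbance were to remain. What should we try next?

Our check also comes after a treatment, and whatever colour a treatment creates will pass for leftover target. Here secondary products add signal, as dynasore does, and develop with the reaction, as the gel's error does. Removal will look poorer than it is, tempting us to add more selenite, which can make it look worse still.

In this mixture, GSNO normally disappears in about five minutes. Absorbance then recovers to a stable level, and subtracting a 500 nm reading won't cure that. So the removal would probably have worked. Repeat the same recipe, recording a spectrum every thirty seconds. Take the fractional drop at the lowest A334 − A500 as the least you have removed, and look for GSNO's peak to vanish before broad absorbance builds near 480 nm.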